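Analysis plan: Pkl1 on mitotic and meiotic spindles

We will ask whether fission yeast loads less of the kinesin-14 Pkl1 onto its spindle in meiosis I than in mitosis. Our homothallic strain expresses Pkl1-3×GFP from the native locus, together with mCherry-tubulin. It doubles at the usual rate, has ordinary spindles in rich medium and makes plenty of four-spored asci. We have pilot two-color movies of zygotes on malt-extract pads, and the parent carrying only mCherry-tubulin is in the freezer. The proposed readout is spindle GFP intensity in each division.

The measurement window will be fixed only after we establish which phases the tag leaves intact. We expect partial loss of Pkl1 function in meiosis I despite the strain's apparent health. This fusion can leave rich-medium mitosis free of microtubule protrusions yet produce them during anaphase B in essentially every zygote, after a prolonged metaphase with a short spindle. Such spindles often finish dividing, so asci reveal little. A whole-movie average would largely describe abnormal spindles.

1. **Defects.** Protrusions, the visible sign of Pkl1 loss, will be scored directly in the tubulin channel, because pole-to-pole length does not capture them.

2. **Conditions.** The tagged strain and its parent will each be filmed in rich-medium mitosis, malt-extract mitosis and meiosis I. Vegetative cells on the mating pads will provide the second condition, which distinguishes medium from division type.

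3. **Acquisition.** We will collect one stack per minute for three to four hours and follow each spindle through breakdown. About 20 cells per group should expose large shifts. Zero defects in n cells will be reported as an upper limit of roughly 3/n.

4. **Comparison.** Length traces will be split into assembly, metaphase plateau and anaphase elongation. Within each, we will compare duration, length, velocity and defect frequency. A defect will be attributed to the tag only if it exceeds the parent's frequency under identical conditions.

5. **Intensity.** Only a phase matching the parent will be used. We anticipate using the end of assembly, one minute before the plateau. On sum projections, we will integrate background-subtracted line scans along the spindle and divide GFP by tubulin, since meiotic spindles contain more tubulin.

6. **Reporting.** Claims about affected phases will require confirmation with untagged Pkl1 or another tag. We will state that levels of a partly functional fusion may differ from native levels, even within the accepted window.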